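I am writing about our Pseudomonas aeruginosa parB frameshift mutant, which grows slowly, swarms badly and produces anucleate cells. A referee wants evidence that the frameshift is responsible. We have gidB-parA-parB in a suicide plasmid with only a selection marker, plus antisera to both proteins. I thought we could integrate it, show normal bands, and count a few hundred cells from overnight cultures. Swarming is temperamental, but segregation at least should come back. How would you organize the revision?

Move the insert into a sacB vector so that you can replace the frameshift and leave a single wild-type locus. That strain is your answer to the referee. Even segregation can stay defective in an integrant with normal-looking ParA and ParB, as can motility. The observation is limited to one null allele and its mechanism is unsettled, so keep your integrant for comparison without depending on it.

After integration, select sucrose-resistant colonies. Check loss of the plasmid and duplication by PCR, and sequence to exclude clones that kept the frameshift.

Next, harvest wild type, mutant, integrant and revertant in exponential phase from one medium. Stationary phase or minimal medium can each roughly double the mutant's anucleate fraction. Count at least 5,000 cells for the rescue claim. With none seen, the 95% upper limit is about 3/N, so 300 cells would still allow 1%.

Finish with separate swimming and swarming assays, both blots, and immunofluorescence, looking for two to four symmetric ParB foci. If the revertant recovers, report that the defects map to the replaced region.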